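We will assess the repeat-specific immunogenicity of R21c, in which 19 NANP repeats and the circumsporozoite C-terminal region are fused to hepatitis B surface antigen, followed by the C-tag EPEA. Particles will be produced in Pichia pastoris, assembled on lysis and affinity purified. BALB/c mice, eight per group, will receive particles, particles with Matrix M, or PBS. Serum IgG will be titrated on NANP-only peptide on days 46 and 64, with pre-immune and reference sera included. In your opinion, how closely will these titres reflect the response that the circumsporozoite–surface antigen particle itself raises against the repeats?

Hepatitis B surface antigen assembles with lipid into particles, displaying the fused circumsporozoite sequence in many copies. This dense array of NANP repeats stimulates B cells efficiently, while the rest of the fusion protein supplies T cell help. An ELISA coated with NANP-only peptide then selects the repeat-binding IgG from the total response.

The one addition to the particle is the EPEA purification tag, so it is reasonable to ask whether it could distort the titres. It would have to raise antibodies that bind the coating peptide, or alter how the repeats are displayed. Neither is likely. The tag is only four residues long, sits at the opposite end of the fusion protein from the repeats, and is too small to be expected to disturb assembly or compete with 19 repeats per chain. Any antibodies to this acidic terminal sequence would have no matching epitope on the plate. Antibodies to surface antigen, the circumsporozoite C-terminal region or residual yeast protein should likewise go undetected.

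Pre-immune sera and the PBS group establish background, and the reference serum allows comparison across plates and between days 46 and 64. Eight mice per group is reasonable for detecting the large increase expected with Matrix M.

In my opinion, the titres will closely reflect the anti-repeat IgG response raised by the particle itself, with and without adjuvant, and the study can proceed as designed.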